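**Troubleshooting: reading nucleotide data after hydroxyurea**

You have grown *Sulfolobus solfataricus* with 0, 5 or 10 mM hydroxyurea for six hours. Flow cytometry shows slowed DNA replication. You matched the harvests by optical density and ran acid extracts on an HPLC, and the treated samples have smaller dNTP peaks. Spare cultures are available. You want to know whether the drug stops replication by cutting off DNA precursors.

Smaller peaks cannot settle this. Dead cells lose nucleotides but still add to optical density, and these doses can kill much of a culture.

1. Predict supply and demand separately. This organism uses a class II ribonucleotide reductase (RNR), which hydroxyurea may spare. If synthesis continues while replication slows, unused dNTPs should accumulate.
2. Sample several doses and times, including the mildest that slows replication. Measure viability, intact cell number and DNA content alongside.
3. Filter equal cell numbers, about 3 × 10¹⁰, into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂. Quantify all four dNTPs and all four NTPs.
4. Compare summed NTPs (ΣNTP) per intact cell across samples. This check matters most, because rising NTPs make steady dNTPs look depleted in a ratio, while falling NTPs make them look elevated.
5. If NTPs per intact cell hold steady, calculate R = (dNTP/ΣNTP, treated) ÷ (dNTP/ΣNTP, untreated) for each dNTP. If they shift either way, use dNTP amounts per intact cell. Report absolute amounts too.
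6. Read the four together. As a rough guide, expect R of 2 to 3 for dATP, dGTP and dTTP, while dCTP may fall by up to half. Increases in most argue against general starvation, whereas several marked decreases after proper normalization suggest restricted supply. A modest dCTP drop might affect fork speed but does not establish RNR inhibition.
7. Inspect the DNA profiles for accumulation in early S phase, which can itself change average pools.

The evidence for these sizes is thin, and reduced consumption is a plausible but untested explanation. Results are also mixed between laboratories, including which dNTPs rise, so confirm the pattern in independent cultures at your mildest effective dose.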